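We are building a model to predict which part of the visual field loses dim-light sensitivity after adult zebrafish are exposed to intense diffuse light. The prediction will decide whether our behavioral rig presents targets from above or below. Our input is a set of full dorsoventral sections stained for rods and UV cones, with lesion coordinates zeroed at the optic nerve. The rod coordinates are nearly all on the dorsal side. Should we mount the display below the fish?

Recenter your coordinates before building. Because the zebrafish nerve is ventrally placed, a mainly ventral rod band can have entirely "dorsal" coordinates.

Measure each complete retinal arc, put zero halfway along it, and recalculate how far the lesion extends into each half. Use the rod borders for your dim-light prediction, keeping UV cones separate because they can skew oppositely. Ventral retina views the upper field, so a central band extending ventrally would suggest targets near and somewhat above the eye's horizontal axis. Confirm that behaviorally, since extent does not measure sensitivity.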